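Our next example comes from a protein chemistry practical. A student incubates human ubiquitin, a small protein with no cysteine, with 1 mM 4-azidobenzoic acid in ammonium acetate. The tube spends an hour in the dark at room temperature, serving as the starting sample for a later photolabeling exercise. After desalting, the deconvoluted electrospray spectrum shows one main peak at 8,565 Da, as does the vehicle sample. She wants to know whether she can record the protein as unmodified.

An intact mass reports what a protein has gained or lost, so the peaks we predict depend on which groups in the tube can react. With aryl azides, there is a reaction to remember even when copper, alkyne and light are all missing. At millimolar azide, an unusually reactive free cysteine can attack within an hour, releasing nitrogen and forming a sulfenamide. For such a protein, we would list an adduct at the azide mass minus 28.01 Da, along with a species that has lost sulfur at −32.06 Da.

Now look at her protein. Ubiquitin has no cysteine, and her buffer supplies no thiol either. Its one methionine is a thioether, which does not provide the free thiol that this route needs.

She can therefore read the spectrum in the ordinary way. The calculated average mass is about 8,565 Da, and both samples match it. She needs no extra product entries or thiol-blocking control. She records that no modification was detected and moves on to the irradiation.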